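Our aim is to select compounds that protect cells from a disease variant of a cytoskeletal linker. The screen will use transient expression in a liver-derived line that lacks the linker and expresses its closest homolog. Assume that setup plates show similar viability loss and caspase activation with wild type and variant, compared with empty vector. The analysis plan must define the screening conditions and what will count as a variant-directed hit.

Screening will wait until the assay distinguishes the constructs. Otherwise, hits might merely relieve overexpression toxicity. Equal killing will not be read as evidence that the variant is benign. Wild-type JIP3 kills HeLa cells in a way that depends on its paralog JIP4, and similar masking is a risk here.

**Qualification.** After blotting for the homolog, we will cross vector, wild type and variant with control and homolog siRNA. Viability and caspase-3/7 activity will be normalized to vector within each siRNA. Knockdown will be adopted if it relieves only wild type, blots show depletion and matched construct expression throughout, and a second siRNA agrees. We will also try two lower plasmid doses, an option not established to work as well, and accept one that separates the constructs at matched expression.

**Hits.** Under the qualified condition, a hit must improve both readouts in variant cells without a comparable shift in vector cells or reduced transfection.

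**Decision.** If neither approach separates the constructs while keeping vector cells healthy, we will rebuild the assay with inducible or endogenous expression before screening.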